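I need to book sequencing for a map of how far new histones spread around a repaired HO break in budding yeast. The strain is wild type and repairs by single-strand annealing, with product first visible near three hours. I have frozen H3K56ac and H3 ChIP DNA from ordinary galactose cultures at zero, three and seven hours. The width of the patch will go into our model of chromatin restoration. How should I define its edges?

Hold the booking, because those samples may have no edges to find. Sirtuins apparently clear H3K56ac from a repaired site before it accumulates, so your model could be given a width of zero for a region that received many new histones.

Grow fresh paired cultures, with 25 mM nicotinamide in one from before reassembly through the final collection. Track cutting, repair and Rad53 phosphorylation in each. Collect an uncut sample and closely spaced samples around three hours, since the enrichment dies away even under inhibition.

Before making libraries, run qPCR about 0.6 kb from the break and at an uncut locus. Work out (H3K56ac IP/input)/(H3 IP/input) against time zero for each separately. This pilot matters because the effect has been described in only one repair system.

If a local rise appears with the drug, sequence the times spanning it, plus the starting and untreated samples. Apply the same ratio in bins, and place the edges where the change becomes indistinguishable from that in distant regions of treated cells. Treat the width as a minimum, because acetylation in transcribed genes can mask small increases.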